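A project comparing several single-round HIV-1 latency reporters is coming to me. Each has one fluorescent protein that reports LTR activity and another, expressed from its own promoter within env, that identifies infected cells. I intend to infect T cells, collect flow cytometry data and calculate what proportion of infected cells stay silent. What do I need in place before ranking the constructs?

I need to know that the markers aren't creating the silence. Inserted between the tat/rev exons, they can leave proviruses short of Tat and Rev. Not every lab sees this, so I'll transfect each reporter and its unmodified parent, then compare spliced tat and rev by gag-normalized RT-qPCR. Designs near parental levels stay. Any far below get their cassette moved downstream of the second coding exons and are measured again.

Raising the inoculum can also lower latency, so I'll titrate every construct and rank them at the same total infection.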